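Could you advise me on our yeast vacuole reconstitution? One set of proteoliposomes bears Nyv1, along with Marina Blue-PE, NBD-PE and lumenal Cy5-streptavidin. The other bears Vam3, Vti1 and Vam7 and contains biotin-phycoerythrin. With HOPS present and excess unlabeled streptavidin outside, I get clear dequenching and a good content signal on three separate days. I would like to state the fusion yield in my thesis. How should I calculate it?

Most people would divide each endpoint by its detergent value and call that the yield, but this assumes that the answer is independent of which vesicles received which probes. Lipid signals from vacuolar SNAREs can violate that assumption, and neither repeats nor external streptavidin will tell you. For content signals, the evidence is limited to one probe pair with neuronal SNAREs, so you need to check yours directly.

First, make a reciprocal pair, with both lipid dyes and Cy5-streptavidin in the Q-SNARE vesicles and biotin-phycoerythrin in the Nyv1 vesicles. Load each content probe at the same concentration, such as 4 µM.

Next, verify that corresponding batches have comparable diameters, SNARE incorporation, lipid concentrations and spectra with and without detergent. Then assay both pairs together under every condition, repeating with fresh preparations.

Show both results in your thesis. If the gap exceeds preparation variability, neither value nor their midpoint is a yield, and you should suspect lipid transfer or uneven vesicle participation. If they agree, calibrate the lipid and content responses before converting fluorescence into fusion.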